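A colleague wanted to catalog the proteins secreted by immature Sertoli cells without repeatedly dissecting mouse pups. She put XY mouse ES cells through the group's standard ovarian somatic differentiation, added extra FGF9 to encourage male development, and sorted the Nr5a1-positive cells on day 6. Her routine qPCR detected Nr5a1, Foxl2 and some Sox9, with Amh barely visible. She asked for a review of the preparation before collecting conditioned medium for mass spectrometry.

This preparation would probably yield a catalog of ovarian-like secretions. Neither an XY genotype nor additional FGF9 overcomes the ovarian bias of these conditions, and the missing ingredient is a WNT inhibitor. Some Sox9 offers little reassurance, because Pax8-positive supporting-like cells express it even in XX cultures.

She should repeat the differentiation with the early steps intact and supply IWR1 at 20 μM from day 4. FGF9 should return to 2 ng/mL, and BMP4 should remain at 20 ng/mL, preferably in medium containing 10% KnockOut Serum Replacement. BMP's reputation as an ovarian signal is no reason to omit it, as cells acquire Sertoli function in this mixture once WNT is inhibited.

She should also delay sorting until about day 8, when differentiation is further along, and take the Nr5a1-high, Sox9-high, PDGFRα-negative population. Higher Amh, Dhh and Hsd17b3 and lower Foxl2 than in an inhibitor-free control would support the switch. How closely these cells' secretions match native ones is not established, so key proteins need checking in primary Sertoli cells.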